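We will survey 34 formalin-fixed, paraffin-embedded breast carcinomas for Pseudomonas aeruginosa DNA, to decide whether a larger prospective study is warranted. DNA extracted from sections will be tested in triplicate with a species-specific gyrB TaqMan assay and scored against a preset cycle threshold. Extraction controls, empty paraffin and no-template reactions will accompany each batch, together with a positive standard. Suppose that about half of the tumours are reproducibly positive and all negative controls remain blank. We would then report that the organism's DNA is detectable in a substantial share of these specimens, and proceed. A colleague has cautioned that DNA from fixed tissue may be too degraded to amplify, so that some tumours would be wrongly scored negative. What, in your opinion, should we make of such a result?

Let's follow a specimen through the process. Formalin preserves the tissue, but it also crosslinks DNA, and hot wax and storage add further damage. Our colleague is therefore right that a tumour with few bacterial copies could score negative. Now we draw the direction of that error: damage removes amplifiable targets, and it does not create a sequence recognised by two specific primers and a probe. With about 17 tumours already reproducibly positive, any missed ones would raise the true share and strengthen the case for proceeding.

Next we ask what the wax, solvents, blade, columns and PCR mix might add. P. aeruginosa lives in wet environments, so introduced DNA is a fair concern. To explain our result, though, it would have to reach half the tumours at repeatable levels while missing every empty paraffin sample, extraction control and no-template reaction. Tissue DNA can help carry trace contaminants through extraction, but such traces usually give late, erratic signals. That makes laboratory contamination an unlikely explanation for this pattern.

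Further back are the cutting bench and tissue processor, which empty paraffin does not fully represent. We cannot exclude some DNA arriving there, although nothing described points to contamination on the necessary scale. It would matter for a claim that the organism lived in the tumours, whereas our claim is only that its DNA is detectable in these specimens. Establishing its origin is a job for the prospective study, with aseptic collection and matched non-tumour tissue.

We should report the finding as proposed and proceed. P. aeruginosa DNA is detectable in about half of these specimens, and degradation means that this may be an undercount. It limits what we can say about an individual negative tumour, but undermines neither the positives nor the decision.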